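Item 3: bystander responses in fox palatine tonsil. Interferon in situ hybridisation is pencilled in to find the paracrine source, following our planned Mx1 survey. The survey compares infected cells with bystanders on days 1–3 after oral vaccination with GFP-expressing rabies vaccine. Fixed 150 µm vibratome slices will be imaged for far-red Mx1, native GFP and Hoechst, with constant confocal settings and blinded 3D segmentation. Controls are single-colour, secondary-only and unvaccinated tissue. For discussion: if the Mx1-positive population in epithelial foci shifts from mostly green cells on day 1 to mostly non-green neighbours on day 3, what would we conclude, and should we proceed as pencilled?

Mx1 is induced by type I and type III interferons, so a shift towards non-green neighbours would fit paracrine signalling, particularly as rabies phosphoprotein can suppress interferon responses within infected cells. Bleed-through, nonspecific secondary binding and constitutive tonsillar Mx1 are covered by the controls. Uneven antibody penetration is possible in 150 µm slices, but would not readily produce a reversal between days in identically processed tissue.

The weaker step is treating non-green cells as bystanders. GFP identifies infection well in permissive cultures, where replication continues and the reporter accumulates. Here an attenuated virus is in an immunocompetent, renewing epithelium, and infection may already be subsiding by day 3. A cell infected on day 1 could shut down viral expression and fall below native GFP detection while retaining Mx1. GFP is fairly stable, which argues against rapid loss from bright cells, but weakly or abortively infected cells need little or no decay to look negative. Green cells could also simply be shed, changing the proportions without any new response. The imaging controls cannot distinguish these histories, and each day samples different cells.

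Interferon hybridisation would not settle this either, because interferon transcripts could be present under all of these explanations. More useful evidence would come from the absolute number and spatial extent of Mx1-positive cells per focus, which the segmentation already supplies, and from a sensitive probe for viral genomic RNA on adjacent tissue. Encapsidated genomes can persist after expression has stopped, although their absence cannot prove that a cell was never infected.

From the shift alone, we should conclude only that Mx1 is increasingly found in cells without detectable GFP. Keep the interferon work pencilled until those counts and the viral RNA result are available. If the responding population expands into cells lacking viral RNA, proceed, including day 1 tissue because production may peak before Mx1 does. If it stays within viral RNA-positive territory, or merely loses its green members, defer the source search and pursue restriction and clearance of infection.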